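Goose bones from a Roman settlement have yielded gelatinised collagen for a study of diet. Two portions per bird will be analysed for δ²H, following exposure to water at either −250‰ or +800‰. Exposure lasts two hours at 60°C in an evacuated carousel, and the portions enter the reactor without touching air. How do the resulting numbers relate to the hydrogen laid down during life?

Carbon-bound hydrogen stays put, while some hydrogen on nitrogen and oxygen trades with the vapour. Call the share that trades f. It takes the value E = α(δwater + 1000) − 1000, where α is the fractionation factor you adopt and report. If the retained hydrogen has value N, the instrument sees

T = fE + (1 − f)N.

Both portions share N, so subtraction gives

f = (Theavy − Tlight)/(1050α), and then N = (T − fE)/(1 − f).

The algebra does not fix the size of f, which depends on technique. For this online treatment, anticipate about 6%, roughly 5–10%, and thus readings some 60–65‰ apart. The often cited 17–25% comes mainly from offline treatment, where re-adsorbed vapour may add to apparent exchange. Cutting it in half still overestimates the usual fraction.

The choice matters. With α = 1, N = 0‰ and f = 0.06, the light water gives T = −15‰. Inserting 0.20 instead returns (−15 + 50)/0.80, about 44‰ too high.

No fraction is agreed, and laboratories obtain differing values, so test the expectation by calculating f for every goose.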